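In Mff knockout mouse embryonic fibroblasts, at least one stable wild-type Mff add-back fails to restore antiviral cytokine induction, whereas transient wild-type Mff restores the IFN-β response to poly(I:C). Accepting an add-back because the protein is expressed or mitochondria fragment can leave you with a defective control, and the false conclusion that Mff is dispensable for the response. Validate it by cytokine induction instead.

**Why does stable wild-type Mff fail?**

It becomes heavily phosphorylated at the AMPK site S146 (splice isoform 8 numbering), which blocks its antiviral function. Transient wild-type Mff is only partly phosphorylated, and the non-phosphorylatable S146A mutant rescues even when stably expressed. Why phosphorylation rises in the stable cells is unknown.

**Can expression, fission or phosphorylation tell me whether rescue worked?**

None replaces the cytokine readout. Stable wild-type Mff can be expressed and still fail. Stable phosphomimetic S146D drives fission without rescuing cytokines, while S146A rescues without obvious fission. A phospho-Mff blot helps diagnose failure, but partly phosphorylated Mff still works, and there is no established cutoff.

**How should I restore the response?**

By default, transiently transfect wild-type Mff plasmid without selection, using empty vector to keep total DNA at 1.25 µg per well. If you need a stable line, transfect 1.25 µg of S146A plasmid per well of a six-well plate, culture for 24 to 48 h, then select in 2 µg/mL puromycin for about 10 days. S146A does not restore everything: besides giving no obvious fission, it blunts the normal suppression of the response by oligomycin.

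**How do I check an existing line?**

Transfect add-back, empty-vector knockout and wild-type cells with 1 µg/mL low-molecular-weight poly(I:C). Measure IFN-β mRNA at 8 h against unstimulated wells. If the add-back raises induction clearly above the knockout's, toward wild-type levels, keep it, even if it is stable. Otherwise, switch to either option above and retest, blotting the failed line for phosphorylated and total Mff. Wild-type cells treated for 2 h with 2 mM AICAR or 20 µM compound C are workable high and low phosphorylation references, respectively.

**Where does this apply?**

It concerns the acute response. The knockout's deficit is strong at about 8 h, but the wild-type response then subsides, so sampling at 24 h can hide it. Phosphorylation of endogenous Mff also accompanies weak IFN-β induction in oligomycin-treated fibroblasts and Mfn1/2-depleted HeLa cells. Add-back failure with other cell types, isoforms or expression methods is unproven, but allow for it there too. Use an add-back for antiviral experiments only once it restores early cytokine induction.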